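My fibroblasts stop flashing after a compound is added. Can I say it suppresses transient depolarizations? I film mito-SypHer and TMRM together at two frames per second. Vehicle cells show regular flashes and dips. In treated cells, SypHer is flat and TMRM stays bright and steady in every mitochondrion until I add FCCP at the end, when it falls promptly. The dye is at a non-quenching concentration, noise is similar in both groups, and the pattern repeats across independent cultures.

Flashes occur when a mitochondrion briefly loses potential and its matrix turns more alkaline in response. They can therefore vanish because the voltage drops have stopped, or because the drops no longer move the pH. The second possibility is what makes a quiet SypHer movie deceptive in cells such as OPA1 knockouts, where TMRM can go on flickering normally.

Your treated cells have no flickering. Their bright TMRM and prompt FCCP response also show that the mitochondria are polarized and the dye can report a loss. So yes, your reading is right.

Go ahead with the usual comparison of events per cell per minute, retaining the zeros, and say that the compound suppresses detectable transient depolarizations. Give your frame rate, observation time and noise threshold. If someone asks what fraction of drops produced flashes after treatment, it is undefined, because there were no drops.

Experience with these signals is not uniform across labs, so verify in your vehicle movies that the same threshold picks up the visible dips.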